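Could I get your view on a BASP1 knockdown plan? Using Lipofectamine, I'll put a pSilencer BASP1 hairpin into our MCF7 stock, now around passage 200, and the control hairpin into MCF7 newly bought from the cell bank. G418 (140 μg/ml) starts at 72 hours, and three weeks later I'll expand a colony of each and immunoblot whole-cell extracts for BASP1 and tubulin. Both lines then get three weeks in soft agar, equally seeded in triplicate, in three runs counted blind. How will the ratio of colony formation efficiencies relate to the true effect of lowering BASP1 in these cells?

The ratio won't be a usable estimate of the BASP1 effect. It could be too large, too small or in the wrong direction, because the two hairpins are going into different cell populations.

MCF7 is genetically unstable, and by passage 200 your stock has had years to drift in copy number, oestrogen responsiveness and anchorage-independent growth. For the comparison to work, it would have to form colonies about as efficiently as the fresh cells before either received a hairpin, and we can't assume that. Suppose, for illustration, that your stock already forms a third as many colonies and knockdown doubles its efficiency. You would measure a ratio of two thirds and conclude that lowering BASP1 inhibits growth.

Would the blot warn you? It would show whether the lines differ in BASP1, but the stocks may have differed in that from the start too. Triplicates, repeat runs and blind counting will only measure the same confounded difference more precisely.

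I also wonder about using one hairpin and one colony per arm. Those would matter if their effects rivalled that of BASP1, which is quite plausible here. Individual MCF7 clones can differ considerably in soft agar, and with one of each, nothing averages that out. An off-target effect on growth is less predictable, but it would follow the hairpin into every clone. Still, fixing both would leave the stock difference untouched, so that comes first.

I'd expand the new cells, split one culture and transfect the control and two independent BASP1 hairpins side by side. Select them together, at a G418 dose that kills untransfected cells of that stock, and keep pools or several clones per construct. Then blot and run the agar assay as planned. If both hairpins lower BASP1 and shift colony formation the same way, you can reasonably attribute that shift to BASP1.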